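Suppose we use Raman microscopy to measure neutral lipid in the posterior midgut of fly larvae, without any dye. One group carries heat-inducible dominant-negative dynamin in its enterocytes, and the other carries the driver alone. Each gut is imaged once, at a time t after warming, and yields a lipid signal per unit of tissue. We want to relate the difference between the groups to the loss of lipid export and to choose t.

Reading a 24-hour image as accumulated export failure could suggest that export was never blocked. Stored lipid L obeys

dL/dt = uptake + synthesis − export − consumption.

When export fails, L rises, but only while inputs exceed remaining losses. If uptake later fails too, which is plausible but untested, L falls. Droplets do build over 3–6 hours and dwindle by 24, so the excess over controls can vanish or perhaps reverse. Set t near 6 hours for both groups. This timing is approximate and comes from second instars, so check it with a Nile red time course.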